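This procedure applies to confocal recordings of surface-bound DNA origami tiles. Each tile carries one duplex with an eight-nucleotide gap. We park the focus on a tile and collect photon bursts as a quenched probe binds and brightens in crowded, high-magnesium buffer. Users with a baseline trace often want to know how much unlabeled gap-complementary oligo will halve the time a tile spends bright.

1. Remeasure burst duration at zero and across 100–600 nM competitor. Even with no designed toehold, the oligo can cut bursts markedly short, so assuming it merely occupies vacant gaps can mislead.
2. Count bursts per second separately, because the bright fraction equals frequency multiplied by mean duration. Choose the dose that halves this product.
3. Repeat with a single-mismatch oligo, because a much weaker response supports sequence specificity.
4. Confirm the shortening on your tiles, since labs have not all seen it. If durations hold steady, a blocking model is sufficient.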